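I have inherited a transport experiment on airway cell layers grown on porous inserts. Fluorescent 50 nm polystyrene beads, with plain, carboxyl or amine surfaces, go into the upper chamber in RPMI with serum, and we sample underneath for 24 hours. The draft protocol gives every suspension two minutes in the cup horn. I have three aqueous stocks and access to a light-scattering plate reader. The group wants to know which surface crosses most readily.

Clusters may cross differently from single beads, so I need all three types to start equally well dispersed. Identical sonication won't guarantee that. In medium with serum, it can aggregate aminated beads while leaving the other two fine, and I could mistake the resulting size effect for a surface effect.

First I'll read each stock in water. If its polydispersity index (PDI) is under roughly 0.08, the horn has very little to separate anyway.

Then comes the deciding check. I'll dilute each stock into the actual transport medium and divide it between two tubes. One gets only vortexing, and the other gets the drafted sonication. Both go straight onto the sizing plate, with medium-only wells to show what serum contributes.

If larger peaks or broadening appear only after sonication, I'll drop it for that bead. If both tubes look bad, I'll look into the medium, bead concentration and stock. I expect the amine beads' zeta potential to fall close to zero in serum, but that is no reason to skip the vortexed tube, since they can still be mostly single at first.

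For each surface, I'll keep the mildest handling that gives one main peak near bead size and a PDI of about 0.2 or lower across fresh preparations. For the amine beads, that probably means vortexing. I'll also ask for electron micrographs, looking for singles with occasional pairs or triplets. Scattering rises roughly as diameter to the sixth power, so the reader overweights rare clumps.

Finally, I'll size the suspensions again after 24 hours at 37°C. Even vortexed amine beads can cluster by then, so I'll mix them immediately before loading the inserts and interpret late samples with that drift in mind.

The mechanism is unsettled and the evidence covers few conditions, so my own paired tubes will decide the protocol.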